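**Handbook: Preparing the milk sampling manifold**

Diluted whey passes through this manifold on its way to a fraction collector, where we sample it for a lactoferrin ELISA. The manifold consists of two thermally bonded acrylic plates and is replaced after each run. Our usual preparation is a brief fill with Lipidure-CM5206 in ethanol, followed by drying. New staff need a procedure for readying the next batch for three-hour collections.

Rejecting the ethanol recipe on sight would mean applying a PDMS problem to the wrong material. On that silicone, ethanol-deposited polymer may scarcely reduce protein binding, and the remedy is 0.5 wt% in 1:9 (v/v) ethanol/chloroform, which probably secures the chains through swelling. This manifold is acrylic, so keep the usual preparation.

1. Make a 0.5 wt% solution by adding 50 mg of polymer to 9.95 g of ethanol. Leave out chloroform, because it would attack the plates.
2. Fill every branch so that all walls are wetted, then drain promptly. Long alcohol soaks can craze stressed acrylic.
3. Allow the film to dry fully, and inspect for cracks that could leak.
4. Flush with assay buffer to clear loose material before it can reach the samples.
5. Send a working-concentration lactoferrin standard through one manifold per batch, as routine assurance for any sampling line. Divide the collected concentration by the supplied concentration, and begin collections if recovery meets the assay's normal acceptance range.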